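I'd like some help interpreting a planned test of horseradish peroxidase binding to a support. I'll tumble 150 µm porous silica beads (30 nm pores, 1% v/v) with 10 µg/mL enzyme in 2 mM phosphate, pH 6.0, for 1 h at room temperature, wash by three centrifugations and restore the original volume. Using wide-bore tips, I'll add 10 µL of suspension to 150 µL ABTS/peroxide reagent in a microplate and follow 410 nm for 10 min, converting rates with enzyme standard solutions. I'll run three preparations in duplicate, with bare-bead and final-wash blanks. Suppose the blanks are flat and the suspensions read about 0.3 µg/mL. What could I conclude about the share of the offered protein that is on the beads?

Your reading corresponds to 3% of the offered activity, but turning that into a share of protein assumes that an enzyme inside a bead works as fast as one in solution. Flat blanks show that the activity belongs to the beads, but they cannot test that assumption.

Suppose most of the enzyme had bound. It would be concentrated a hundredfold, to nearly 1 mg/mL of bead volume, or about 20 µM. At a few hundred turnovers per second, it would consume millimolar substrate in well under a second, whereas diffusion to the centre of a 150 µm bead takes roughly tens of seconds. Only an outer shell would receive substrate. The beads will also settle within seconds, leaving about sixty of them in an unstirred, depleted layer on the well floor.

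Could that hide a thirtyfold difference? As a rough estimate, diffusion of millimolar substrate to sixty such beads supports a rate of the order of 0.1 µM per second in the well. That is about what your 0.3 µg/mL standard would give after dilution. Your reading could therefore be near a transport ceiling, where very different loadings give similar, reproducible and even linear traces. Unfolding or blocked active sites could lower it further, although HRP is robust and diffusion is the likelier large effect.

You could conclude that the beads express about 3% of the offered activity under these conditions. That is only an approximate lower bound on the bound share, which is probably considerably higher and could be most of the protein. To find it, assay the first supernatant and every wash against free standards, alongside enzyme tumbled without beads to account for wall losses and inactivation. Calculate binding by difference, and confirm it with a sensitive protein assay if possible.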